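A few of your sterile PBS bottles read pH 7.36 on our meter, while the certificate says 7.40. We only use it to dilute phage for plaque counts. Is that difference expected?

Yes, a difference of 0.04 is expected, and the PBS is fine for diluting phage. Routine pH measurements commonly differ by about 0.05 between labs because of calibration, electrode condition and temperature. A change from 7.40 to 7.36 will not measurably affect your plaque counts.

The certificate normally gives the value measured when the lot was released, so compare your reading with the acceptance range on the certificate or product specification.

There is no need to retest, but if your quality system calls for a check:

1. Bring the PBS and fresh calibration buffers to the temperature on the certificate, usually 25 °C.
2. Calibrate with pH 7 and pH 10 buffers, which bracket the sample.
3. Pour off a portion to measure, so the bottle stays sterile.
4. Rinse the electrode, let the reading settle and record it with the temperature and lot number.

It would be worth contacting us if a bottle repeatedly reads outside the specified range, looks cloudy or arrives with a broken seal. Otherwise, keep using these bottles as they are. Adjusting the pH would only add a chance of contamination.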